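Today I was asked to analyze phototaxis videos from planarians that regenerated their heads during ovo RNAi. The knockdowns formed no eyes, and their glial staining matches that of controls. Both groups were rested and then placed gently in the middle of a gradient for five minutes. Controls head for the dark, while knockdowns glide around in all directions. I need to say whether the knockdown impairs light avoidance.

These tracks arise as worms sense light and steer away from it. Rested runs can mislead when glia are depleted, since nearly normal steering may break down only after some 20 minutes of shaking under light. My worms have their glia, however, and their defect is already visible, so I have no reason to add that challenge. I will score positions each minute, retain animals that never reach the dark, and compare the groups directly, allowing for repeated measurements. The existing videos can answer the question.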